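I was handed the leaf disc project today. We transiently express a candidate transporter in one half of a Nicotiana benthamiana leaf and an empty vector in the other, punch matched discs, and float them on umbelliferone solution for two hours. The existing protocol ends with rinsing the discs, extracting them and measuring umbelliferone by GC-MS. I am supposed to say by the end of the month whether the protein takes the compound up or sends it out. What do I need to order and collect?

My first instinct is to call higher disc umbelliferone uptake. But leaves glucosylate it, and our assay misses those products. An exporter could drain that bigger pool yet leave more free compound, giving me the wrong direction.

I'll therefore keep the bathing solution too, and order β-glucosidase. I'll assay extracts and baths before and after digestion, confirming complete hydrolysis. From the digested totals, in moles, I'll calculate disc/(disc + bath) and check that recoveries match. Lower retention than the vector half, with a richer bath, will support export, and the converse will support uptake.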